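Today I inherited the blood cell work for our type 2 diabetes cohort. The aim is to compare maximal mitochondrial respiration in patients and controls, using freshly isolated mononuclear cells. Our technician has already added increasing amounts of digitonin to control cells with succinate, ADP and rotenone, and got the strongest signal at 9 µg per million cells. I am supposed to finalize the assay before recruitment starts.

Adopting 9 would make even healthy cells look short of electron transfer capacity. Their titration is biphasic, and its maximum is an overdose. Instead, I'll run control cells through the whole assay at single doses of 2–6 µg per million. With pyruvate, malate, glutamate and succinate, I'll measure respiration after ADP (P) and then titrated FCCP (E), subtracting the residual after rotenone and antimycin A. Too little detergent limits P, while too much cuts E and then both. I'll keep the dose where they agree and stay high.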